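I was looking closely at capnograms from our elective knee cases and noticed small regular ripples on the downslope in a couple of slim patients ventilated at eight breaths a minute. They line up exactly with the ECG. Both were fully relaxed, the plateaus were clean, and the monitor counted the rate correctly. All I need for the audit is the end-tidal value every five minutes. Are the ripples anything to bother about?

No, they're harmless, and you can use your end-tidal values as they are. What you're describing is cardiogenic oscillation. Each heartbeat changes the volume of the heart and pulmonary vessels enough to move a little gas back and forth in the airway. Once expiratory flow has nearly stopped, that alternately brings exhaled and fresh gas past the sampling port, producing ripples in time with the ECG.

They show up well in slim patients at slow rates, because the long expiratory pause gives several heartbeats time to register. The ECG timing and clean plateaus also distinguish them from breathing efforts, which typically cut a cleft into the plateau and bear no relation to the pulse. There's no reason to give more relaxant or deepen the anaesthetic.

The monitor takes its end-tidal value from the peak at the end of the plateau, before the ripples begin, so that number is unaffected. They only become a nuisance when they're large enough to be counted as extra breaths, which can give a falsely high rate and a falsely low end-tidal reading. Your monitor is counting correctly, so that isn't happening. If you ever see it in another case, read the value from the end of the plateau on the waveform. A slightly faster rate or a little PEEP often suppresses the ripples, but I wouldn't alter ventilation just to tidy the trace.

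For the audit, carry on recording the displayed value every five minutes and keep both patients in. If your knee cases use a tourniquet, note the release time, because end-tidal CO2 commonly rises by several mm Hg for ten minutes or so afterwards, and that will affect your figures far more than the ripples.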